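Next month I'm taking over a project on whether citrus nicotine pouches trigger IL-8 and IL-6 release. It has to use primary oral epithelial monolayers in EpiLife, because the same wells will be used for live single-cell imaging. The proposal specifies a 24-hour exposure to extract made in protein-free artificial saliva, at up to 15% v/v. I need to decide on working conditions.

The usual first move would be to confirm that 15% saliva passes MTT and carry on. It should pass, but that won't clear it for cytokines. These monolayers stay viable in 5–20% protein-free saliva while their IL-8 rises with the percentage, up to about 15 times baseline. IL-6 goes up as well.

I'd prefer EpiOral, where saliva doesn't consistently raise IL-8, but the imaging rules it out. So I'll compare 5, 10, 15 and 20% pouch-free saliva with medium for both cytokines, viability and the imaging readouts.

My first attempts to shrink the background will be 2% saliva and extraction straight into EpiLife. I can't count on either, so each gets its own blank and a known IL-8 inducer, compared with the inducer in fresh medium. If I load more pouch material to offset the dilution, I'll assay nicotine instead of assuming that it scales.

I'll adopt the condition with the quietest blanks and intact induction, fix the vehicle level across doses, and present the pouch results against that blank, with its own effect shown.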